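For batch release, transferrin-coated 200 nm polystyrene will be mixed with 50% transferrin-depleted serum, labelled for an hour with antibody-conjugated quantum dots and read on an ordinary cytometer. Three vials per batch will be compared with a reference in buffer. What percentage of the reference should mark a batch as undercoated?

Comments: Sample and standard are probed under different conditions, and whichever has more sites covered will seem to hold less. Sugar-bearing ApoE reads low with one blotting antibody, possibly for this reason. Here serum proteins probably provide the cover, so good batches would fail.

Expect only 5–20% of the buffer signal in 50% serum, even with depletion and an intact coat. Before choosing a cutoff:

1. Fix the concentration near 10¹¹ particles/mL, so that every event includes many particles.
2. Expose the reference to serum, wash it and label in buffer to confirm that epitopes remain.
3. Label it in buffer, wash it and read in serum to check for optical interference.
4. Judge coating with batch and reference both in buffer, setting the cutoff from the spread among good batches.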